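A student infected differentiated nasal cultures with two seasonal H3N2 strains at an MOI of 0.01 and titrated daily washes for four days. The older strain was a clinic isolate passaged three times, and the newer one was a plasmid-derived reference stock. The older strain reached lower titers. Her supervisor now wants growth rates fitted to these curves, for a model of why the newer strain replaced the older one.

**Are these curves ready for fitting?**

No. Passaged stocks can carry defective interfering particles, which titration misses and which can suppress growth even at 0.01.

**What should she run first?**

She should compare both strains at MOIs of 0.001, 0.01 and 0.1 in one batch, with three inserts each. The primary comparison is 0.001, where few infected cells also receive a defective particle.

**Which outcome justifies modeling a fitness difference?**

A gap at every dose before the plateau does. A deficit confined to higher doses probably reflects the stock and should stay out of the model.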